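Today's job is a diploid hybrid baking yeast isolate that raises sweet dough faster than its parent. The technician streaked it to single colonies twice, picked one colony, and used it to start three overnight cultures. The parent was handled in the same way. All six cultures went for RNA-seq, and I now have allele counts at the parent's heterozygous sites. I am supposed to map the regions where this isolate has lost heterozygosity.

The standard approach keeps only losses shared by every replicate, which can erase real events when replicates contain different cell lineages, as tissue-cultured plantlets may. These cultures, though, all come from one freshly purified colony. Any loss in its founding cell will be in all three, and a new one is very unlikely to take over a flask overnight. I will therefore require agreement at well-covered sites as usual, join neighboring losses into regions, and check a couple of sites per region in DNA to exclude allele-specific expression.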